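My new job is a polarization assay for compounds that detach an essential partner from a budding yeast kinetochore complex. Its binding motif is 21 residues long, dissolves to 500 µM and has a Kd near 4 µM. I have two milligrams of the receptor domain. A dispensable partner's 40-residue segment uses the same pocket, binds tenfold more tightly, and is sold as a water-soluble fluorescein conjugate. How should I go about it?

I can only watch binding by attaching something to one participant, and what I know about the bare molecule may not survive that. An appendage brings its own size, charge and stickiness. Yeast microscopists meet this when standard Golgi enzymes can't be tagged in a trafficking mutant, probably because the tag further weakens cell wall construction. They mark the compartment with another resident.

My equivalent of the standard enzyme is the essential motif. Its solubility says little about a dyed version, which might precipitate even with the dye far from the binding residues. I can't predict that. I can predict that half-binding it would take about 4 µM protein, draining my stock and making inhibitors look weak.

Being essential doesn't qualify a peptide as a tracer. I'll use the dispensable partner's conjugate and buy the essential motif unlabelled. After checking solubility in my buffer, I'll measure the tracer's Kd. If it is 0.4 µM, then 0.1 µM tracer needs 0.45 µM protein. The unlabelled motif, taken to 80 µM, must give a sigmoidal fall toward free-tracer polarization, and will become my positive control. I'll confirm hits by pull-down against the essential partner.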